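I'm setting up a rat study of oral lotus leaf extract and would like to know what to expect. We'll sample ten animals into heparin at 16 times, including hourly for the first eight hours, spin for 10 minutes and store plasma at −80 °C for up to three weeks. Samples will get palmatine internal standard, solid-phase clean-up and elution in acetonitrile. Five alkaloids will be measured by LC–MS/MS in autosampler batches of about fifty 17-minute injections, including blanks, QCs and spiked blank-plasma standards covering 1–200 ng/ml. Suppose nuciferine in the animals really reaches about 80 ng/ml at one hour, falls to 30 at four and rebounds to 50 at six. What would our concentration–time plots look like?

A misleading curve with acceptable QCs would most plausibly come from something only the study samples experienced, such as degradation before freezing, during storage or on thawing. Freshly spiked controls would miss that loss.

Nuciferine, however, has no readily hydrolysed group or free phenol, and a short spin followed by three weeks at −80 °C is mild treatment. Uniform loss would lower the curve without changing its shape. Erasing the rebound would require six-hour samples to lose 40% relative to four-hour samples, which is implausible with similar handling. Degradation or acetonitrile evaporation during the roughly 14-hour batch is also unlikely to matter, since palmatine corrects for evaporation and interspersed QCs would reveal substantial drift.

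The plots should therefore show a peak near 80 ng/ml at one hour, a trough near 30 at four hours and a second peak near 50 at six, followed by a decline. All three values lie well within the calibration range, and hourly sampling will resolve them. Differences in timing between rats may soften the second peak in the mean curve, so individual profiles should also be plotted.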